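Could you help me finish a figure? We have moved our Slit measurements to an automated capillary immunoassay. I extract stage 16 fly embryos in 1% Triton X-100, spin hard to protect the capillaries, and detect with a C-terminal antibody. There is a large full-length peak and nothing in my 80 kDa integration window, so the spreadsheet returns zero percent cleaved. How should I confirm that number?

Hold off on reporting zero. A capillary, like a blot, detects only what you extracted, and your spin may discard the fragment.

First, inspect both 40 and 80 kDa, allowing for different migration in capillaries. Some labs readily see the larger band, while others rarely see anything until collagenase reveals the smaller one. Nobody knows why, so check your own preparation. Run an N-terminal antibody too, since a fragment near 150 kDa indicates cleavage by itself.

If both C-terminal peaks are missing, gently Dounce about 75 embryos in 500 µL of M3 medium with about six loose-pestle strokes. Spin at 4,000 × g for five minutes and save the medium. Wash the cells, resuspend in 20 µL of PBS, and add 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature. Include an enzyme-free match. Spin again for seven minutes, then assay the medium, supernatants, and lysed pellets. Also blot a hot SDS extract of your Triton pellet.

A digestion-dependent peak is consistent with matrix retention, provided collagenase does not generate it from soluble Slit. Quote a percentage only if both forms are recovered and detected comparably.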